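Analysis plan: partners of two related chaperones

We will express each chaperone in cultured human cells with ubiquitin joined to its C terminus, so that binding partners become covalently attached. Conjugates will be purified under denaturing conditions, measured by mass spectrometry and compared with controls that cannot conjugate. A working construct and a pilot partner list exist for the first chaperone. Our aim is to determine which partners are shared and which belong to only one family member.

Both baits will carry K48R ubiquitin, and the existing construct will be remade if it retains lysine 48. Copying a successful wild-type design is unsafe, because it can spare one chaperone while erasing essentially every hit for its paralog, which we would misread as specificity. Chains built on lysine 48 probably send the bait and its catch to the proteasome, although this mechanism is inferred and the evidence is limited to one cell line. We will verify the substitution by sequencing and admit only K48R datasets to the comparison.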